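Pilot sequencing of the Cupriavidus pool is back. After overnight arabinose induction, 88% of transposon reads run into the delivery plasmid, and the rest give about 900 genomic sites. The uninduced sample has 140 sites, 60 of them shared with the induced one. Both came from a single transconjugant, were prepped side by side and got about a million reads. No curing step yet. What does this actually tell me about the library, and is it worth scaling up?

Transposition works and appears inducible, but I wouldn't scale up yet.

- The 88% mostly reflects uncured, multicopy donor plasmid, so it doesn't tell you what fraction of cells carry insertions.
- About 120,000 genomic reads over 900 sites suggests low complexity, unless a few clones dominate and many sites are singletons.
- The 60 shared sites suggest leaky transposition before induction. Check their share of the induced reads for jackpots, and exclude mapping artefacts.

Next, induce several fresh transconjugants separately, cure the plasmid while selecting for the transposon, and patch about 100 colonies to confirm backbone loss. Count the cured mutants and resequence. Scale up if you get thousands of evenly represented sites per culture. If early clones dominate, tighten repression or switch to suicide delivery.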